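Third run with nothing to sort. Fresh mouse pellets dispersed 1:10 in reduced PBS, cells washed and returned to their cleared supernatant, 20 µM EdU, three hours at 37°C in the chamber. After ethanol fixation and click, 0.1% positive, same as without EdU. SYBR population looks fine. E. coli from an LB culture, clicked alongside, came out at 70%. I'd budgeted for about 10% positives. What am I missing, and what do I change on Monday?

My best bet is that the cells are barely replicating in diluted fecal supernatant, which alone can leave labeling at background. Your E. coli shows the reagents work, but doesn't test that incubation. In order of likelihood:

1. There is too little growth. Mix the supernatant 1:1 with prereduced BHI with cysteine, hemin and vitamin K, which should label about as well as pure broth, and get pellets into the chamber within minutes. Keep to three hours, since shorter incubations weaken labeling and longer ones favor fast growers. You'll be measuring who can replicate in that medium, rather than in the gut.
2. Thymidine in the supernatant competes with EdU. Leave the supernatant out and try 100 µM, though extra EdU otherwise adds little.
3. Fecal material inhibits the click. Wash three times after fixation, use fewer cells and fresh ascorbate.
4. Many taxa take up or phosphorylate EdU poorly, which limits your ceiling.

On Monday, split one slurry between supernatant, the 1:1 mix and pure BHI, each with 0, 20 and 100 µM EdU. Sample at three hours, with bead counts at the start and end. Also grow E. coli with EdU in LB with and without half supernatant, and spike already labeled, fixed E. coli into a fecal aliquot before clicking.

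Rescue by medium points to growth or competition, and weaker E. coli labeling with supernatant points to competition. A dim spike means click inhibition. If counts rise and the spike is bright but fecal cells stay negative, suspect uptake and switch to BONCAT with HPG, which reports protein synthesis rather than replication.

Hold off booking the sorter until a condition works, then budget from your measured positive fraction, which varies between cohorts.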